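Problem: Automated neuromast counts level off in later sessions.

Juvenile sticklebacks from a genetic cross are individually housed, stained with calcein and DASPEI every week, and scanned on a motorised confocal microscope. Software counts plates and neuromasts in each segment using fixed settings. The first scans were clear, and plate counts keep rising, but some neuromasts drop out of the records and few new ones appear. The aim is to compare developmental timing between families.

Suspect repeated DASPEI, which is reported to make labelling unreliable. No scanner can count an unlabelled neuromast, and because each plate's original neuromast normally disappears from view, failure can resemble development. Continue the plate series with calcein alone. For neuromasts, take fresh siblings at each stage, give calcein, and follow one or two days later with 0.025% DASPEI for 15 minutes. Rinse, scan and retire them. Not every lab sees this problem, so confirm it by comparing the fresh siblings with restained fish of equal plate count.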